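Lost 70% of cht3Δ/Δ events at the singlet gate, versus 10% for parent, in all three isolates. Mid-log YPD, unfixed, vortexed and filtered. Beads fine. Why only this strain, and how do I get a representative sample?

Most likely the gate is correctly rejecting cells that never separated. Cht3 is the main chitinase that digests the septum in C. albicans, so without it mothers and daughters stay joined in YPD broth. Vortexing won't break that link, and filtering removes the largest groups. The same result in three isolates fits a real phenotype.

The defect depends on growth conditions, so if you can change medium, grow all strains on nutrient-poor Winge agar (0.3% yeast extract, 0.2% glucose, 2% agar) at 30 °C for 24 hours, restreak for 14 hours, and wash straight into PBS with no broth step. Separation isn't guaranteed, so check by microscopy and compare singlet fractions. Wall properties may change too, so report the medium and growth phase.

If you need mid-log YPD, look at the sample before and after filtering, with calcofluor at about 10 µg/mL, and count cells per group:

- Cells joined at bright septa confirm a separation defect, which needs digestion or imaging.
- Irregular clumps touching side to side suggest stickiness. Try PBS with 2 to 5 mM EDTA and three 5 second pulses of low-power sonication on ice.
- Large or elongated single cells mean the parent's gate doesn't fit. Redraw it, and grow at 30 °C to limit filamentation.

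Then split both strains into untreated, sonicated, and chitinase-treated then sonicated aliquots. Titrate the enzyme, starting with a 15 to 60 minute time course at about pH 6. Choose the mildest treatment giving mostly singles and budded pairs under the microscope, and check damage with propidium iodide. Sonication alone may not break septa. If your readout tolerates fixation, fix first so that it can't change during handling.

Chitinase alters the wall, so avoid it if you're measuring chitin or other surface labels, and check that sonication leaves the parent's signal unchanged. For those readouts in broth, I'd use microscopy or imaging cytometry and measure individual cells within groups. Flow on all cell events, comparing fluorescence at matched scatter, is a useful cross-check, though it isn't a per-cell measurement.

Don't just collect more events through the present gate, since the surviving 30% may be biased in age and cell cycle stage. Report the excluded fraction for each strain, and include an add-back if you have one, as restored separation in YPD would tie the defect to CHT3.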